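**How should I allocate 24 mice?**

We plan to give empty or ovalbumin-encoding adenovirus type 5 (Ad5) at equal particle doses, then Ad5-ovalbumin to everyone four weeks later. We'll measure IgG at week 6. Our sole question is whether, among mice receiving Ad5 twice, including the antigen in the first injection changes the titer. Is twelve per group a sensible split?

**Best answer**

Your controls meet the carrier before the vaccine, and immunity to a carrier can alter what it later achieves. Prior Ad5 usually lowers responses to encoded antigens in mice. Reports are mixed, so anyone estimating a prime's total benefit should check the direction against a buffer-first group.

That error, however, requires treating empty-first mice as though they had received only one injection. You are asking about the insert among equally exposed animals. Suppression may well occur, but it belongs to the conditions you mean to study.

Empty vector is therefore the right comparator. With similar variances, twelve per group makes the best use of your mice. Randomize them, compare mean log titers two-sidedly, and report the difference as the antigen-specific effect.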